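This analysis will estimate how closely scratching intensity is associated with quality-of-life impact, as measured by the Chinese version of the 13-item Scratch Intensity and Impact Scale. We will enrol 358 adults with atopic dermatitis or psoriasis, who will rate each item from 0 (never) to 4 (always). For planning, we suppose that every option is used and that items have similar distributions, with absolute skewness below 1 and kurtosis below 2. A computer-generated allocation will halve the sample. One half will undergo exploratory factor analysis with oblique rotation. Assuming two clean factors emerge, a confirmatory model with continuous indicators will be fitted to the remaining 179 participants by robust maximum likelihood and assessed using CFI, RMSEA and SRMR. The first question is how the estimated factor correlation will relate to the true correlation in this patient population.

A confirmatory factor model separates the variance that items share from the variance peculiar to each. The correlation between its factors is therefore corrected for item unreliability, unlike a correlation between summed subscales. Fitting the model in a separate random half also prevents chance features of the exploratory sample from flattering the result.

One consideration is whether treating five ordered categories as continuous could distort the correlation or manufacture the fit. That becomes a serious risk with only two or three categories, or when items are strongly skewed in different directions and cluster by distribution instead of content. Here all five options are used, and the distributions are similar and only mildly non-normal. Coarse scoring should weaken the item correlations fairly uniformly, by roughly a tenth. That shrinkage is absorbed mainly as lower loadings and larger residual variances, leaving the factor correlation almost unchanged, and it gives no basis for a spurious second factor. Robust estimation adjusts the standard errors and test statistic for the remaining non-normality. The planned estimator is therefore suitable.

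Fit will be read in the usual way, with CFI near or above 0.95, RMSEA near or below 0.06 and SRMR below 0.08 supporting the two-factor model. Sampling error will be considerably larger than any bias from the response format. With 179 participants and reasonably reliable factors, a correlation of 0.6 would have a standard error of roughly 0.06, giving a 95% interval of about 0.48 to 0.72.

Given acceptable fit, the estimated factor correlation should lie close to the true correlation in this patient population, with no material bias in either direction. We will report it with its robust confidence interval as our estimate of how closely scratching intensity is associated with quality-of-life impact.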